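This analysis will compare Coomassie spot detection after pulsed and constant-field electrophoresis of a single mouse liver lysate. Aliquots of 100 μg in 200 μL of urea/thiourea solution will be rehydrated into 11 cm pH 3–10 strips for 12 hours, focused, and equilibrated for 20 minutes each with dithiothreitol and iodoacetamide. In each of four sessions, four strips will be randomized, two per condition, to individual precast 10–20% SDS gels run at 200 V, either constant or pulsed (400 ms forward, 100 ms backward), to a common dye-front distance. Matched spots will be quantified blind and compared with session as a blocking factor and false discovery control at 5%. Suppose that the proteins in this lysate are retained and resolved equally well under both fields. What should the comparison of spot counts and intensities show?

Let's check the amounts first. We load 100 μg in 200 μL, a suitable volume for an 11 cm strip. Spread over roughly a thousand species, that averages 100 ng each, against a Coomassie limit of roughly 10–50 ng. We should see a few hundred spots, with faint ones appearing inconsistently and perhaps a few saturating, equally in both conditions.

Pulsing gives us 300 ms of net advance per 500 ms, so the run takes about 1.7 times longer. Diffusional spread could rise by roughly 30%, but our assumption of equal resolution already rules out net broadening, and matching the dye fronts prevents under-running.

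Could separate strips mislead us? Uptake and focusing might vary spot intensities by roughly 10–30%. However, we use one lysate and randomize within sessions, so this adds noise without favouring either field. With eight gels per condition, 20% scatter gives about a 10% standard error on a difference, which the analysis accounts for.

We therefore expect similar spot counts, intensity ratios centred on one, and most likely no significant spots after correction. About 5% may pass an uncorrected p < 0.05, but with no true differences, we have at most about a 5% chance of any corrected discovery.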